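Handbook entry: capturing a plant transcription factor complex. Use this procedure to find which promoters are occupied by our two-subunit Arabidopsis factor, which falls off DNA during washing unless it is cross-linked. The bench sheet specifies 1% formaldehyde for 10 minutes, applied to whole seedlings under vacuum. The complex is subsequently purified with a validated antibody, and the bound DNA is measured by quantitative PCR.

The formaldehyde goes onto whole seedlings, so the proteins react while still inside cells. Rapid aggregation at 1% is a concern for purified proteins in solution, and their lower dose limits do not govern tissue.

1. Infiltrate with 1% formaldehyde for 10 minutes as written, because it enters cells and captures protein-DNA contacts.
2. Quench with glycine and rinse, so that every batch has the same exposure.
3. Extract, shear and immunoprecipitate the chromatin, then reverse the links for PCR. Include input and mock samples, because enrichment needs a baseline.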